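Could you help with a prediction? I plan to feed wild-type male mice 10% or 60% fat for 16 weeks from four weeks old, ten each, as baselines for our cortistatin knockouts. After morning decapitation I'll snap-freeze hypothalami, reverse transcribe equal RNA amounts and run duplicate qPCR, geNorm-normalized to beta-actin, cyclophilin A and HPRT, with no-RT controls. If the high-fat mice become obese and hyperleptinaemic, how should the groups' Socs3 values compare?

Socs3 should be higher in the high-fat group, probably by roughly 1.5- to 2-fold, with some overlap between individual mice.

Leptin acts on hypothalamic LepRb receptors to activate JAK2 and STAT3, which drives Socs3 transcription. SOCS3 then dampens that signalling, so sustained hyperleptinaemia can leave its mRNA elevated even as the mice become leptin resistant. Diet-associated inflammatory signalling pushes in the same direction. The rise should be modest because it is concentrated in regions such as the arcuate nucleus, and the rest of the hypothalamus dilutes it.

Could the diet move your reference genes enough to distort this? To erase a rise of that size, their geometric mean would have to climb by 50 to 100% as well. That is unlikely in hypothalamus for three genes with unrelated functions. geNorm would flag one drifting alone, and with equal RNA input, a large shared shift would show in the raw Cq values. You can therefore read higher normalized Socs3 as a real increase and use it as your wild-type baseline.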